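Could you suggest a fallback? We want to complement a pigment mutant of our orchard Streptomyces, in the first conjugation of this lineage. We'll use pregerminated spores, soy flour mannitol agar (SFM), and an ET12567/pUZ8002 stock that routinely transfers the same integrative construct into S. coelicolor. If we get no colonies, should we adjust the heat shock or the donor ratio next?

Most people would first suspect a defective donor, but yours already delivers this construct.

Both of your adjustments leave the basic conditions, inherited from another species, untouched. When one of those is unsuitable, fine tuning tends to return a string of zeros that tells you nothing. In your plan the likeliest candidate is SFM, which can fail across donors and ratios even though the isolate grows on it. Why is unknown. You might spend weeks optimising and then give up on the complementation.

Compare media first, and do it in the opening attempt. Run casein starch agar alongside SFM, with 10 mM MgCl₂ in both. It can turn nothing into tens or hundreds of colonies, although your isolate's preference may differ. Add S17-1 on each medium, since a methylating donor can be over tenfold better if the recipient tolerates its DNA. Hold plates for ten days or more, and treat shiny, nonsporulating latecomers as candidates. Restreak them under selection without added magnesium or calcium, and confirm integration before judging pigment.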